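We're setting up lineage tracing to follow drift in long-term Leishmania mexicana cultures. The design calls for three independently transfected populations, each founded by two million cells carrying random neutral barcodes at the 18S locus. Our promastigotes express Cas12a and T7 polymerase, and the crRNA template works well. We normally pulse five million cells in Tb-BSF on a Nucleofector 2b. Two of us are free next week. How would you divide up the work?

The usual approach is to repeat the routine transfection until there are enough founders, but at a few thousand per pulse you would need about two thousand cuvettes. Random barcodes need independent integrations just as designed libraries do.

Keep Cas12a cutting, switch to the Lonza Basic Parasite Nucleofector kit for roughly 20-fold higher efficiency, and load 10⁸ cells. At about 1%, each population needs two cuvettes. Order twelve in total to allow for a pilot and shortfalls.

1. Heat-sterilize 10 µg of linearized donor plus 10 µg of crRNA template in 20 µL of water per cuvette.
2. Wash the cells in Tb-BSF, resuspend in 100 µL of kit reagent, and add the DNA.
3. Pulse once with X-001. Keep the kit's cuvette and the 120 µL volume, since their contributions haven't been separated from the reagent's.
4. Recover in 20–50 mL per cuvette. Add donor selection after six hours, maintaining Cas12a selection.

Evidence for this rate is limited, so measure it by immediate limiting dilution in the pilot and each population: efficiency = −ln(fraction of empty wells) ÷ input cells per well.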